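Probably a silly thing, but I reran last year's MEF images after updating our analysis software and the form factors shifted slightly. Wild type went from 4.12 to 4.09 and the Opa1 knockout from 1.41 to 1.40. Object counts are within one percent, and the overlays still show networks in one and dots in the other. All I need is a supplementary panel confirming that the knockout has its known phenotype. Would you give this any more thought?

No, I'd go ahead and make the panel. Both shifts are under one percent, against a nearly threefold difference between genotypes, and your counts and overlays agree. A small change in how the software handles thresholds or perimeters could easily account for that.

As you put it together:

- Use the new values for both genotypes, so that everything comes from one version, and give that version in the methods.
- Show a representative image of each with a zoomed inset and scale bar, since networks versus dots will convince readers at a glance.
- Plot form factor per cell, with the means of independent experiments marked if you have them.

There's no need to reinstall the old version or track down the difference.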